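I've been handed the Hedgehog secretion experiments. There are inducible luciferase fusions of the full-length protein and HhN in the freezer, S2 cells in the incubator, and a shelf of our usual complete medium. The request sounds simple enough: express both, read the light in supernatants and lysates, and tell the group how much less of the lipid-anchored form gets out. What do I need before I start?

I'm assuming that the full-length protein actually gets its anchor. That takes cholesterol as a reactant in self-cleavage, and these cells can't make any. If overexpression outruns the serum supply, I'll be counting precursor in the endoplasmic reticulum and calling it membrane retention.

So I need water-dispersible cholesterol first. I'll give both constructs 1× after transfection, maintain it for five days, and keep it in the induction medium. Our serum might already be adequate, so I'll try 0, 0.5×, 1× and 2×, plus carrier alone.

I also need an antibody against the signalling domain. From lysate blots I'll get f = processed/(processed + precursor), then pick the smallest dose that brings f to a plateau in healthy cells. A real shortage should show up as better cleavage and a higher medium/lysate ratio, R, for full-length Hedgehog, with no gain for HhN.

I'll present R with f and the dose. Whatever gap survives still won't measure anchor strength, since the two proteins traffic differently.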